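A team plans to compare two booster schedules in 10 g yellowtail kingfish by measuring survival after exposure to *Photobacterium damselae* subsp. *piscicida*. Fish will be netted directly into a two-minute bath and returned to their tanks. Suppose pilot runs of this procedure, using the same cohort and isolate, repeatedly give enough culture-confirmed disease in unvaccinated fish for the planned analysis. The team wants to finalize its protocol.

**1. When does a brief bath with this bacterium need changing?**

It needs changing when too few controls become diseased. That is the usual concern in small kingfish, whose skin and mucus the organism crosses poorly. Two-minute exposures leave survival relatively high, without a consistent response to doses from 10⁴ to 10⁷ CFU/mL. The default remedy, with ethical approval, is a 1–2 mm tail cut under anesthesia before bathing, followed by titration in cut fish.

**2. Which fact decides this team's case?**

Their intact controls repeatedly develop enough disease, and culture confirms its cause. Because the pilot uses the trial's own cohort and isolate, it applies directly. Entry is already sufficient for their purpose.

**3. What should the protocol specify?**

It should specify the ordinary bath. A wound would add a welfare cost and bypass the skin, where some vaccine protection might act, without solving any problem the team has. They should challenge both booster groups and the controls uncut, using the pilot's concentration, timing and handling.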